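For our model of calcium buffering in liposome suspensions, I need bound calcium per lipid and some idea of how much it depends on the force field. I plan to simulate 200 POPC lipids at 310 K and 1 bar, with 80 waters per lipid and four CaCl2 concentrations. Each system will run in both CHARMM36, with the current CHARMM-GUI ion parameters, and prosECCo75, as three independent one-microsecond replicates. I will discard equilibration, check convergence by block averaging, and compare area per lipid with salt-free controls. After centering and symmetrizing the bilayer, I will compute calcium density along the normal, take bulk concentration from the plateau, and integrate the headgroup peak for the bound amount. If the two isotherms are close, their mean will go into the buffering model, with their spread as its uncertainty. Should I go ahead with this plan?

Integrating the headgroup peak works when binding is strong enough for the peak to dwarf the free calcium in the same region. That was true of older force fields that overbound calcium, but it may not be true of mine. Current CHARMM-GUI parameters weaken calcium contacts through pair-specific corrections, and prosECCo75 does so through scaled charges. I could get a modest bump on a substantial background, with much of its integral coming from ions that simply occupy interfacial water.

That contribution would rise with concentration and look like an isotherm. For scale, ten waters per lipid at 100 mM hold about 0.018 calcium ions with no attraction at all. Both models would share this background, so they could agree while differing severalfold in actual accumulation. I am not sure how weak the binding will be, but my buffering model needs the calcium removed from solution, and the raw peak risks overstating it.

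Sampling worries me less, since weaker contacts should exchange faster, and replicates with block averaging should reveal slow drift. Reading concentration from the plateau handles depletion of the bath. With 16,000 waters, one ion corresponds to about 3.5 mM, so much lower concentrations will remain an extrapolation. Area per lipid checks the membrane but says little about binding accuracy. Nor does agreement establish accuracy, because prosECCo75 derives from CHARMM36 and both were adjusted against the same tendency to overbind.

Before settling on a background subtraction, I should ask whether my measurement responds to the thing these force fields treat differently. The pair-specific correction acts where calcium touches a lipid oxygen. Water penetrates the headgroups, so an ion pushed out of contact could remain hydrated at nearly the same depth. Both the peak and the excess over bulk would still include it, and could look similar despite very different binding.

I will run the simulations as designed, but define bound calcium by direct contact with phosphate or carbonyl oxygens, using the first minimum of each model's calcium–oxygen radial distribution function as the cutoff. I will count each ion once per frame, divide the average by 200, and plot it against plateau concentration. Surface excess will be reported alongside, since loosely held ions also leave the bulk. The two contact isotherms will go through the buffering model separately, and I will judge their credibility by comparing headgroup order parameter changes with NMR at matching bulk concentration.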